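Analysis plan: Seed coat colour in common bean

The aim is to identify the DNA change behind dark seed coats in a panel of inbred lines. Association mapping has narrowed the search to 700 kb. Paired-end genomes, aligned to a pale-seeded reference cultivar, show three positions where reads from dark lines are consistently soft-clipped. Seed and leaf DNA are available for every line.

All three positions will remain candidates until sequenced directly. Dark lines may contain DNA that the reference cultivar lacks, and its reads could collect on a short repeat at an unaltered position. Because this also gives precise, colour-associated clipping, linking the positions could create a fictitious rearrangement.

We will first search both portions of the clipped reads against the genome for shared repeats and unmatched sequence. Each position will then be amplified from homozygous dark and pale lines by long-range PCR, using well-aligned flanks and conditions that permit unexpectedly large products. Amplicons will be sequenced with long reads. Positions where dark lines match the reference will be classed as probably intact.

Any new allele will be corrected with short reads and placed in the reference according to its flanks, and the entire panel will be remapped. Our acceptance criterion is the loss of all three clusters, with dark-line reads crossing the new junctions unclipped. Residual clusters will prompt reassembly and a search for further variants. Only verified junctions will be reported as breakpoints.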